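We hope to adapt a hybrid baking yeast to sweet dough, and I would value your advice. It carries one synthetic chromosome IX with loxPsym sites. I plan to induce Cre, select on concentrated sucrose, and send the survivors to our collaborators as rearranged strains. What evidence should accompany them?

Most people would offer an empty uninduced plate. Yet synthetic XII haploids pass that control on 8% ethanol while yielding many survivors without detectable rearrangements after daughter-specific Cre induction. Should your hybrid share that behavior, you would ship mislabeled strains.

Retest about 20 random survivors on sucrose and run PCR across loxPsym sites, including the parent in both. If many look unchanged, sequence several. If those are clean, try adding simultaneous selection for an inherited Cre-activated marker. Send each strain with its genotype, and reserve causal claims for changes you have mapped and recreated.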